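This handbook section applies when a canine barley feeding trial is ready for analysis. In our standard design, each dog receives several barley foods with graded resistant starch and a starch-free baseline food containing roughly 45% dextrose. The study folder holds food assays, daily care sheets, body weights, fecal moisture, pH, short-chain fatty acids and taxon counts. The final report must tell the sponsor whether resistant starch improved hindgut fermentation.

Most analysts would first test each food against the baseline. However, this much sugar can cause diarrhea, probably osmotic, whose high pH, depleted acids and altered microbiota flatter every other diet.

1. Tabulate stool scores, dry matter, intake and weight change by diet first. Reports from other labs are mixed, so check tolerance every time. Aim for 3.5–4 (1 liquid, 5 hard).
2. If the baseline caused diarrhea, name that as the likely cause of its differences and analyze tolerated foods separately, because illness confounds the comparison.
3. Divide wet acid concentrations by the dry matter fraction. This removes dilution, though the other effects of diarrhea remain.
4. Compare all pairs against assayed resistant starch. Similar barley foods with one distant baseline point to a baseline problem.
5. Review diversity with the care sheets, because diarrhea can increase it.
6. Limit conclusions to the doses fed, since a narrow range can miss a real benefit.
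7. Pilot a digestible starch baseline for the next trial, to avoid the sugar load.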